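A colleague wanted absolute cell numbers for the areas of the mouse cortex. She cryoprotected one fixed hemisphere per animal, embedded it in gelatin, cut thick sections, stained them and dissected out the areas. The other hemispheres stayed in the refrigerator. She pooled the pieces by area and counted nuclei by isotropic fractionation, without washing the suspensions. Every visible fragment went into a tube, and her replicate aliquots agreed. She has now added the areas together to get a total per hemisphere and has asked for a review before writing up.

She should count the cortex of each stored hemisphere whole and use it to calibrate that animal's regional counts. After sectioning and fine dissection, the sum can fall about 25-30% below the count from intact tissue, even with no washes and nothing visibly left behind.

Her checks cannot reveal this, because aliquots sample only what reached the homogenizer. Nuclei cut by the blade account for just a few percent. Small losses from cutting, trimming and transferring many fragments probably add up, although their separate shares are unknown.

The full procedure is as follows.

1. Dissect the cortex in one piece from the unsectioned hemisphere, homogenize it and count it.
2. Pool the sectioned side by region. Use the same outer boundaries and treatment of white matter on both sides, since a mismatch will distort the apparent loss.
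3. Homogenize each region in a known volume, such as 500 μl containing DAPI, and sample straight from the homogenizer.
4. Calculate F = intact total / sum of regional counts for each animal.
5. Multiply each regional count by that animal's F, and then average across animals. Report the raw counts and factors as well.

She should check that F is similar among animals and compare the intact totals with independent counts of identically defined cortex. The corrected sums will equal the intact totals automatically, so that match proves nothing. The correction assumes symmetric hemispheres and equal proportional loss across regions and cell types. It leaves regional percentages unchanged and cannot fix selective loss.

If the stored hemispheres are unusable, she should multiply by about 1.4 and label the results as estimates using a borrowed factor. That figure rests on little evidence, so she should allow at least 1.25-1.6. Other section thicknesses, larger brains or coarser dissections need fresh calibration, and the factor does not apply to whole-tissue homogenates or stereology.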